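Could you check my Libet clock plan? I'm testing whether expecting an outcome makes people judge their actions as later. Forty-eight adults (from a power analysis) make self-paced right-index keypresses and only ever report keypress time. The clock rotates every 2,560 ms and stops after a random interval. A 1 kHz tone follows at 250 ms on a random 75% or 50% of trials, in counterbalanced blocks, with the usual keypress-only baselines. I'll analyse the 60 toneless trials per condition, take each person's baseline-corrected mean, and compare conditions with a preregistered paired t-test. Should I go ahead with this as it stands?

Your comparison rests on toneless trials being alike apart from expectation, so I looked at what else changes with tone probability. A tone can pull the remembered keypress towards itself after the event, but none sounds on the trials you analyse. It could also divide attention if people sometimes had to time it, but yours only ever report the keypress, and the random stopping interval prevents them from working backwards from the hand's final position.

Probability also sets trial numbers. Getting 60 toneless trials takes about 240 trials at 75% and 120 at 50%, which raises the question of practice or fatigue. With order counterbalanced, however, both conditions have the same average position in the session, so steady drift cancels across participants. Stable personal biases in reading the clock cancel within each person.

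Silence is more surprising when tones are common, and a toneless trial is then more likely to follow one with a tone. These deserve the most thought, because either could influence the report. Yet surprise at an omission exists only because an outcome was expected, and recent experience is how the expectation gets built. They bear on the mechanism of a shift, which is a finer question than the one you are asking. Because tones are assigned randomly, participants also cannot know beforehand which presses will be silent and make those differently.

Finally, the likely effect is small against a 2,560 ms rotation, but averaging deals with that. If single reports scatter by, say, 70 ms, 60 trials give each condition mean a standard error of about 9 ms. Trial noise then contributes under 2 ms of uncertainty to the group difference across 48 people. Baseline noise and individual differences add to that, and your paired test takes account of both.

Yes, go ahead as it stands. I am confident that this is a fair test of whether a more probable outcome makes people judge their actions as later.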